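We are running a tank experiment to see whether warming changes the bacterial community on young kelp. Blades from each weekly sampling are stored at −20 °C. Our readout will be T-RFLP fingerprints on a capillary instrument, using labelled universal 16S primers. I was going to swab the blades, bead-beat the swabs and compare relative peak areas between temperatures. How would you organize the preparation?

Separate the bacteria before lysing anything. Swabs damage kelp cells, and the released chloroplast 16S can dominate a fingerprint just as it does sequencing reads. Give thawed tissue two hours of shaking in sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme mixture. Remove fragments (300 × g, 15 minutes), then harvest cells from the liquid (10,000 × g, 10 minutes). Skip bead-beating, which can add chloroplast signal, and try QIAamp Fast DNA Stool, because clean kelp extracts matter more than concentrated ones. Evidence is limited, so compare both preparations on spare blades.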